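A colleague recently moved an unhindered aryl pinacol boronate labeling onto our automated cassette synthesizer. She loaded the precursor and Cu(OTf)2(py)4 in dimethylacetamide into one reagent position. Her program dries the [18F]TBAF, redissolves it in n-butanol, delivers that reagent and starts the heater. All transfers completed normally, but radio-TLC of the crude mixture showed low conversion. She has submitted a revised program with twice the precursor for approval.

Before approving more precursor, I recommend splitting that reagent between two positions. The shared vial gives copper no time alone with fluoride, which can cost around half the conversion at small loadings. Program the module to deliver copper to the redissolved fluoride, mix for five minutes with the reactor cooled to room temperature, and only then transfer the boronate and heat. Leave total amounts unchanged. Since the effect has little evidence behind it so far, alternate the two programs over repeated runs, and revisit loading with the new hold included.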